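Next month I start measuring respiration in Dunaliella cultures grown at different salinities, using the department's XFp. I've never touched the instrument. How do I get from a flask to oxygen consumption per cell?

You immobilise a known number of cells, measure oxygen consumption in the dark, and divide by the cells per well. The XFp has eight wells, normally six samples and two blanks. Spend your first run finding the right density, and ask its keeper about temperature now: it usually runs at 37°C, and reaching about 25°C may need a cool room.

The day before, hydrate a sensor cartridge following the pack instructions and coat a miniplate with poly-D-lysine or Cell-Tak. Harvest exponential cultures at the same point in the light cycle, and count an aliquot fixed with Lugol's. Pellet gently, around 500 × g for five minutes, and resuspend in fresh medium at each culture's own salinity, since these wall-less cells respond quickly to osmotic changes.

As a starting range, try 25,000, 75,000 and 200,000 cells per well in duplicate. Add them in 50 µL, spin at about 200 × g for two minutes without the brake, and gently top up to 180 µL. Give the blanks the same medium. Dark-adapt for 20 to 30 minutes while the cartridge calibrates, then run five or six cycles of three minutes mixing and three measuring. Basal respiration needs no injections.

Choose a density where the rate scales with cell number and oxygen recovers between measurements. Inspect the wells afterwards, because high salt can weaken attachment and swimmers escape the measuring chamber. Average the stable cycles and divide: 60 pmol/min from 100,000 cells is 0.6 fmol O₂ per cell per minute.

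The main trap is that salt lowers oxygen solubility, while the software assumes ordinary culture medium, so uncorrected rates can be overestimated in brine. Run one salinity per plate with matching blanks, use at least three independent cultures each, and ask Agilent how to adjust the calculation. Cross-check your extreme salinities with a Clark electrode, using the appropriate solubilities. That is also the better instrument if the cells won't stick or you want photosynthesis too.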